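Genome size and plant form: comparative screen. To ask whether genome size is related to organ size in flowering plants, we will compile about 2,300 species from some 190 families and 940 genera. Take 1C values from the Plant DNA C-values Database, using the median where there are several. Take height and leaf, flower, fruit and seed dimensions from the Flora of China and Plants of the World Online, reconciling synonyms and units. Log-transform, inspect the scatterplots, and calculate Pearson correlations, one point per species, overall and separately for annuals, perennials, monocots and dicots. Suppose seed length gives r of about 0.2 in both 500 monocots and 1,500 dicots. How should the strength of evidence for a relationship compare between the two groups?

Taken at face value, r = 0.2 gives t of about 4.6 for 500 monocots and 7.9 for 1,500 dicots, so p is roughly 10⁻⁵ against 10⁻¹⁴. That calculation assumes each species is an independent observation, so it is worth asking what each step does to the data.

Taking medians, converting units and logging are mostly harmless. Medians can merge cytotypes, and floras sometimes describe a one-seeded fruit in place of the seed, but those errors would have to be common and aligned with genome size to explain the pattern. They more probably add scatter.

The step that does more than intended is entering one point per species, because it counts an inherited difference again for every descendant. Genome size and seed size are both strongly conserved within lineages. Among monocots, orchids share dust seeds, palms share large seeds, sedges mostly have small genomes, and lilies have enormous ones. Dicots have comparable blocks, such as legumes and crucifers. A few heavily sampled families can therefore create a correlation, or mask one, and splitting by life cycle or major group leaves that structure intact.

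This could easily be large enough to matter. An r of 0.2 needs about 100 independent points to reach p = 0.05, and your whole dataset spans only about 190 families. The effective sample sizes could plausibly be in the tens to low hundreds, and they depend on tree shape and sampling, so they need not keep the 3:1 ratio.

You therefore cannot rank the evidence from these numbers. The dicots will have the smaller nominal p-value, but both p-values will probably greatly overstate the evidence, and either association could vanish once ancestry is included. Place the species on a dated phylogeny, fit phylogenetic generalized least squares with Pagel's lambda estimated in each group, and compare slopes and confidence intervals, checking whether they survive dropping the largest families.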